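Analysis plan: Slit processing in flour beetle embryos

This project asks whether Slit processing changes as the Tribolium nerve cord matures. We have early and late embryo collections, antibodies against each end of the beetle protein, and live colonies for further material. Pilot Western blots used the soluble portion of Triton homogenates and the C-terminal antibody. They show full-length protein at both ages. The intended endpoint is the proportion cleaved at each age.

**Rationale.** The pilot will not be scored as zero cleavage, because precursor and products may extract unequally. Drosophila embryo findings vary by laboratory, with no known cause. The C-terminal product is either readily seen around 80 kDa without collagenase or mostly undetected until treatment brings it out around 40 kDa. We will test whether either pattern extends to beetles.

**Order of analysis.**

1. We will survey both size ranges and the predicted beetle size. An N-terminal fragment will independently count as evidence of processing.
2. We will blot the medium from gentle embryo dissociation and extract detergent-insoluble material in hot SDS.
3. Washed cells in 20 µL PBS will receive 2 µL of 10 mg/mL type VII collagenase, or buffer, for 20 minutes at room temperature. After seven minutes at 4,000 × g, both fractions will be blotted.
4. Soluble full-length protein will be exposed to the enzyme to check for artificial cutting.

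**Decision rules.** Enzyme-dependent recovery will suggest matrix retention without excluding degradation. We will calculate product divided by product plus precursor only if their recovery and detection are comparable. Otherwise, the endpoint will be reported as undetermined.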